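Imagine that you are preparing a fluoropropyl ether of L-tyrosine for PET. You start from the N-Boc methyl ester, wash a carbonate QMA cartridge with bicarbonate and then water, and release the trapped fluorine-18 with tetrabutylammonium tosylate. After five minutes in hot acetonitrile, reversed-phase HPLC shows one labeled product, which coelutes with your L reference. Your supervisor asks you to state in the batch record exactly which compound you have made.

If you write "the L enantiomer," you may be wrong about nearly half of your product. An ordinary column cannot separate mirror images, and this precursor readily loses its alpha proton to base.

Where did the base come from? Tosylate pushed it off the resin along with the fluoride. Your bicarbonate wash was no cure, since it leaves the eluate more basic than water alone would. Use just the water, but understand that with a Boc methyl ester, tosylate is scarcely better than hydroxide.

The large gain comes from changing the precursor. A tert-butyl ester with Boc keeps most of its enantiomeric excess. Replace Boc with trityl as well, and you can expect essentially one enantiomer, even with hydroxide. Bulk probably shields the proton, and trityl should make it less acidic. So choose trityl and tert-butyl first.

The evidence for this order is limited, so check your own compound. Confirm that a racemic standard resolves on a chiral column, then calculate ee = 100 × (S − R)/(S + R) from the peak areas, before and after labeling.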